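A developmental biologist would naturally assume that cadherin without its adhesive region is an inert marker. Overexpressed in neurons, however, it can stop them migrating, probably because its remaining tail draws partners away from the cell's own cadherin.

Similarly, a microbiologist might expect spare protease genes to keep Bacillus subtilis sensitive to a protease-activating antibiotic when one copy mutates. But defective subunits capture good ones in useless complexes, giving resistance. Both mistake a damaged protein for an absent one.

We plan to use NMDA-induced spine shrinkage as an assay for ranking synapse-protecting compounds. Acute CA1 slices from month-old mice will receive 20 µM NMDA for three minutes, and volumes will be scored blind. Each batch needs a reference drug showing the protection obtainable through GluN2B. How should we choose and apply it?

A drugged protein also stays on hand, and its unblocked interactions continue.

| Protein | Impaired | Retained |
|---|---|---|
| Cadherin | Adhesion | Partner-binding tail |
| Protease subunit | Full assembly | Binding to normal subunits |
| GluN2B with Ro 25-6981 | Ion flow | Agonist binding and tail |

The first two leftovers disrupt a process, whereas the third keeps one running. That reference would show no protection, making GluN2B seem a worthless target.

Shrinkage requires agonist binding to GluN2B, and survives allosteric inhibition by Ro 25-6981 even when current is halved. Make the reference 2 µM conantokin-G, a glutamate-site competitor, present from 40 minutes before recording until the end. Expect it to prevent roughly three quarters of the volume loss seen with vehicle.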